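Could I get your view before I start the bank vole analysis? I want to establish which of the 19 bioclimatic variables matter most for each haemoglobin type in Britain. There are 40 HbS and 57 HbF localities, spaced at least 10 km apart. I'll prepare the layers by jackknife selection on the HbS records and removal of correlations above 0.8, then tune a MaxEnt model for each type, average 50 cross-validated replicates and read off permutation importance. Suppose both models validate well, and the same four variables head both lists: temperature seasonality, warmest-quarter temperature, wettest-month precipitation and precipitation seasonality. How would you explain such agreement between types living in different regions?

Permutation importance shuffles one predictor at a time and measures how much the model's fit drops, so it can only rank the layers you supply. Bioclimatic variables are strongly correlated across Britain, and a jackknife plus a 0.8 cutoff will probably leave just a handful, each standing in for several discarded ones.

Does it matter that you choose them using HbS alone? For your question it does, because the HbF model inherits that shortlist. If only four survive, they must head both lists, and with five or six, strong overlap is still likely. A variable important only to HbF could be gone before its model runs. Good validation won't reveal that, since proxies can predict well, and all 50 replicates share the same restriction.

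So I'd put the agreement down largely to the shared filtering, and wouldn't infer common climatic requirements from it. Run the selection separately for each type, then compare importance by clusters of correlated variables. If the same clusters still lead, compare response curves, because the types could favour opposite ends of one gradient.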